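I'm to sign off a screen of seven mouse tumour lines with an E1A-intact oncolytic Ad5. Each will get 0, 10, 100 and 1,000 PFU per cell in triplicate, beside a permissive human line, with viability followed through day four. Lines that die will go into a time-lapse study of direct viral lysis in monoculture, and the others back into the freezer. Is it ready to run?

I pause over rejecting candidates for lack of an end-stage response. When a signal needs a whole chain of events, anything that gets halfway scores the same as something that never began. In mice with the usual route to the coenzyme NAD+ blocked, a labelled precursor can raise NAD+ without labelling it, probably because the labelled ring gets swapped out.

My equivalent would be a mouse line that survives, yet expresses the early viral protein E1A, raises MHC I and CD80, and responds to treatment in animals. For an immune study, I'd have to let E1A decide.

But what would I lose here? We want to film lysis, so death is the very property being selected. Some survivors may well be infected, and they would still give us nothing to film. I'll approve the screen as written and take forward the lines that die.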